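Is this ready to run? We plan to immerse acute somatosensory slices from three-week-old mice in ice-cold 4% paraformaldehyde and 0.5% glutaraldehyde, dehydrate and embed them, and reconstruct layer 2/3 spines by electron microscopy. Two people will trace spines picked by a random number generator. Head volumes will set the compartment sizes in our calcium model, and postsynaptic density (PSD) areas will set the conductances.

Most reviewers would ask whether your tracers will favour large, handsome spines, but random selection takes care of that.

My concern is that all your estimates of living size rest on a single chemical preparation. Such treatment can rearrange soft material so consistently that careful observers agree on a shape it never had. Isolated nerve terminals, for example, look too large after formaldehyde because they clump, probably through continued crosslinking.

In your tissue the likelier distortion is shrinkage as water is removed. The same calcium influx entering a smaller head gives a larger concentration change, so your model could cross plasticity thresholds that real spines never reach.

With this protocol, heads can come out nearly a fifth narrower than in high-pressure-frozen tissue while PSDs keep their size. Not every laboratory finds this, so add a calibration before you start. Send tissue from the same mice through high-pressure freezing and freeze-substitution, matching layer, resin and orientation. Compare head areas and PSD lengths independently, in about 300 profiles per condition. Provisionally, multiply head diameters by 1.22 and volumes by 1.81. Leave the PSDs alone, since scaling them too would inflate your conductances by about half.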